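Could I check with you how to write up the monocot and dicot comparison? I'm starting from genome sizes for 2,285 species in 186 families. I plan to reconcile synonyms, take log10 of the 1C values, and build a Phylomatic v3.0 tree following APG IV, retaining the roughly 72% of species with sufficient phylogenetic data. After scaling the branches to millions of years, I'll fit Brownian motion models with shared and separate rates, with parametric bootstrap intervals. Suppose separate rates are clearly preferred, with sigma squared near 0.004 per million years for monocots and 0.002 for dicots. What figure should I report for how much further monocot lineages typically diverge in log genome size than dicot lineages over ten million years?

Under Brownian motion, variance grows as sigma squared multiplied by time, while typical distance grows as its square root. Over ten million years, a lineage accumulates a variance of 0.04 in monocots and 0.02 in dicots, giving standard deviations of 0.20 and 0.14 log10 units. For two lineages separating from a common ancestor, the variances double, giving root-mean-square differences of 0.28 and 0.20.

The preparatory steps could also affect these rates. Taking logarithms makes changes proportional, as intended, and pruning biases the comparison only if it removes unusual species unevenly between groups. Reconciling synonyms can merge different cytotypes, but probably affects few species. Tree construction and dating matter more, because unresolved nodes and interpolated ages distort branch lengths, while measurement error on short branches inflates rates. A shared error in the timescale cancels from the ratio. Erasing the difference would require roughly twofold distortion of one group relative to the other, which nothing here suggests, although the bootstrap intervals will omit this uncertainty.

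The figure to report is the square root of 0.004/0.002, so monocot lineages typically diverge about 1.4 times as far in log genome size, or roughly 40% further. Over ten million years, this means root-mean-square differences between sister lineages of 0.28 versus 0.20 log10 units, equivalent to about 1.9-fold versus 1.6-fold in genome size. The twofold figure describes the variance rate. The interval for 1.4 comes from taking the square root of each bootstrap rate ratio.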